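A hasty reader might decide that a reagent's charged form cannot be what modifies an ion channel, because cutting it tenfold only halves the rate. But at high concentration the rate can be near its maximum, probably limited by how often the channel exposes the site. Dilution brings out the dependence.

In general, insensitivity measured on the flat top of a curve says little about what matters on its slope.

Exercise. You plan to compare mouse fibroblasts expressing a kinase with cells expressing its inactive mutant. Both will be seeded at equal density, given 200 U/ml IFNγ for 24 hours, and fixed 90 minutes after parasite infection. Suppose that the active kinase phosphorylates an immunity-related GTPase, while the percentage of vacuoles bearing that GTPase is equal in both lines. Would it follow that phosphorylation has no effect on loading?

Solution. The inference depends on an unchanged output at one high input. Where input is in excess, much of it can be disabled with little visible consequence. The induced GTPase stands in for the reagent, phosphorylation for the loss of its active form, and the positive fraction for the rate. Enough unmodified GTPase probably remains to coat vacuoles, although that explanation is unproven. You could therefore label a functional modification irrelevant.

The conclusion does not follow, because strong induction can hide reduced loading. Dilution alone is also insufficient here: unlike a rate, a positive score discards information about amount. Test 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, checking that the lines express similar amounts of GTPase. Measure intensity on 20–40 vacuoles per condition per experiment, chosen by phase contrast. If inhibition is being masked, the active kinase should lower intensity near threshold, around 0.3 U/ml, with the gap closing as the dose rises.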